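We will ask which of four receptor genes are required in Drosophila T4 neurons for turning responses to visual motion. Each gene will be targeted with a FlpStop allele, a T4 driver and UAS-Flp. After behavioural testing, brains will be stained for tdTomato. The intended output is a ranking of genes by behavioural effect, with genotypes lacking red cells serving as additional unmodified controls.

Dark genotypes will not serve as unmodified controls, because absent fluorescence does not establish an intact gene. Including undetected mutants among controls would distort every effect in the ranking. Gad1 and VGlut FlpStop insertions are dark in adult Mi1 while labelling other neurons. That finding does not tell us how our loci will behave in T4, so each will be piloted before behavioural work.

We will add an independent UAS-GFP and count red among green cells in several brains. Genotypes with mostly red cells and dark no-Flp controls will enter the ranking, each compared with its own no-Flp control.

Alleles with little or no label will be crossed to nSyb-GAL4 with UAS-Flp and stained 5–7 days after eclosion, a check chosen without comparative evidence. We will also test the driver with an allele known to label T4. Failure there will prompt work on the driver, Flp or staining, while pan-neuronal darkness will prompt cassette PCR.

If both controls label, we will retain the stock and rank that gene only after directly confirming inversion or gene loss in T4.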